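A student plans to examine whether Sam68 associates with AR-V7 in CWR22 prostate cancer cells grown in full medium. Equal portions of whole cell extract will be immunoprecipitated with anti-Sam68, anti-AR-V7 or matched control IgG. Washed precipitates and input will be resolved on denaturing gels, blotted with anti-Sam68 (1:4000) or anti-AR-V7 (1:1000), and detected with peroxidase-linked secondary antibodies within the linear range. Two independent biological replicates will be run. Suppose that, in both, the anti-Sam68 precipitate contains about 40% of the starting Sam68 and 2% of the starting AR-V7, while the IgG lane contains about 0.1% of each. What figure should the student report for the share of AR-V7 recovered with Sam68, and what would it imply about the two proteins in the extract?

Let's put the numbers on the board. The Sam68 antibody brings down 2% of the starting AR-V7 and control IgG brings down 0.1%, so specific recovery is 1.9%. We captured only about 40% of the Sam68, however. If that portion is representative, dividing 1.9% by 0.4 gives roughly 5% of AR-V7 associated with the whole Sam68 pool.

Could both proteins simply be sticking to antibody or beads? For that to explain the result, background would have to be twenty times what we measured with matched IgG, the same extract and the same washes. Both replicates agree and detection is linear, so general stickiness accounts for only about a twentieth of the signal. Direct recognition of AR-V7 by the Sam68 antibody would escape this control, but the proteins are unrelated, making that unlikely, and the planned reciprocal precipitation provides a check.

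We should also consider what holds them together. Sam68 binds RNA and AR-V7 binds DNA, so nucleic acid or another protein could bridge them. That could account for much of the signal, but it would still be association in the extract, which is what we are asking about. Nuclease treatment would matter if the student wanted to say more about the nature of the link.

The student should therefore report that about 1.9% of input AR-V7 was specifically recovered with Sam68, or 2% before background subtraction, a twentyfold enrichment over IgG. The capture-corrected value of roughly 5% can be given alongside it, labelled as an estimate, since complexes may dissociate during washing or be captured unevenly. We would read this as a small fraction of AR-V7 associating specifically with Sam68 in the extract, without establishing direct binding or the fraction bound in living cells.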